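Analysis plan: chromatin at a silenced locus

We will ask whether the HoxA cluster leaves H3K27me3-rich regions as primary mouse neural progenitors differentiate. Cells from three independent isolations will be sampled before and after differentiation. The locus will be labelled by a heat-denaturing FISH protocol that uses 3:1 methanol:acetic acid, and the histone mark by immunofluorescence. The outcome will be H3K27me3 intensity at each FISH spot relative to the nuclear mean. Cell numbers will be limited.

This ratio depends on preserving the histone pattern, so we will not begin with the FISH fixative. In U2OS cells, a 1:1 mixture applied before antibodies removes most γH2AX foci, with extraction of histones the chief suspect, whereas completed staining survives it. Our cells, mark and fixative could behave differently, but staining first is an inexpensive precaution.

Cells will be fixed in prechilled methanol for 5 minutes at −20°C, washed three times in PBS, and blocked in 1% BSA for 1 hour at 37°C. Primary antibody will be applied overnight at 4°C and secondary for 1 hour at room temperature. Acid fixation and FISH will follow.

Laboratories do not all obtain the same outcome, so a pilot will compare pattern and contrast under methanol alone, acid then antibodies, and antibodies then acid. We will measure again after heat denaturation. If both orders degrade the signal, we will explore another antibody or light crosslinking after staining, and recheck FISH performance.

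Thresholds will come from fully processed samples. We will commit the three isolations only after one protocol passes, and use it throughout.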